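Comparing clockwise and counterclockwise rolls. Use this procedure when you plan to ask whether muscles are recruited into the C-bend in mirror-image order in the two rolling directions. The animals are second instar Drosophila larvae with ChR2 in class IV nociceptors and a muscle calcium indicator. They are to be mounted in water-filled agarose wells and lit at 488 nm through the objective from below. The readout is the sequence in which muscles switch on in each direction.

Most people would begin by triggering rolls through the objective and sorting them by direction, and here that is correct. This arrangement causes difficulty when a project needs relaxation or opposite-phase activity, because the facing muscles are relaxing in only about a fifth of rolls. This comparison needs recruitment in both directions. The two directions are about equally common, and recruitment appears in the plentiful contracting views.

1. Prepare many more larvae than the number of rolls you want. Only a small fraction will roll, so animal supply is likely to set the pace.
2. Mount and illuminate every animal in the same way. Consistent conditions keep handling differences from being mistaken for differences between directions.
3. Record each roll's direction using one convention, such as looking from tail to head. Otherwise, larvae lying opposite ways in the well can receive conflicting labels. Note the larva's identity too, since its repeated rolls are not independent animals.
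4. Retain rolls in which the facing muscles contract into the bend. These show the onsets being compared, and you can expect to keep most rolls.
5. Identify each muscle by segment and body side, and mark when it starts to brighten. Confirm that it also shortens, because movement alone can alter brightness.
6. Check that the onset order repeats among rolls of the same direction. Identifiable muscles and a repeatable order show that the recordings are doing their job.
7. Exchange the left and right labels in one group and compare the sequences. Mirror-image recruitment predicts that they will then agree within the variation seen in either group.

Moving the lamp or changing the trigger would add work without supplying anything this comparison lacks. Use the standard nociceptor stimulation and collect until both directions have enough contracting views.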